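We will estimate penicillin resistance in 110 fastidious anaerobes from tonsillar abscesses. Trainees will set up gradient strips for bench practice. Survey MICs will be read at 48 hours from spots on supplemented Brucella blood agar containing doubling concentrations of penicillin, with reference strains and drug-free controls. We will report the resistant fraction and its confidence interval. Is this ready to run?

A prevalence survey can mislead if its figures come from a surrogate test that undercounts, and the mention of strips made me check. In these organisms they can give low penicillin MICs, for reasons not yet known, so that resistant isolates are recorded as susceptible.

For that to distort a rate, strip readings must decide either the result or which isolates get tested further. Here they do neither. The survey plates are agar dilution, the reference method itself, and the trainees' readings never enter the count. No further confirmation of susceptible isolates is needed. Run the plan as written and report the fraction you find.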